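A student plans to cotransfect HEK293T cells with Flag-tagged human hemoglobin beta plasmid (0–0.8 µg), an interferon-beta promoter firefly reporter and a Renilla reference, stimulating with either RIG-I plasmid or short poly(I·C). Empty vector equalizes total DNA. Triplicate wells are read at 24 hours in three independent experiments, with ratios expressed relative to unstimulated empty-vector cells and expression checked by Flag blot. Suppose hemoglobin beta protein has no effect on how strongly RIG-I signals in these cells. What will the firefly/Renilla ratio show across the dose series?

The firefly signal reflects interferon-beta promoter activity, driven mainly by IRF3 and NF-κB, regardless of what activated them. If the hemoglobin construct stimulated that promoter by itself, through its DNA, its transcript or stress from the expressed protein, the ratio could rise with dose and resemble enhanced RIG-I signaling.

That contribution would have to be a substantial fraction of the stimulated signal, which is typically roughly tens of times baseline or more. There is little reason to expect this. Total DNA is constant, HEK293T cells have very weak cGAS–STING signaling, and an ordinary capped, polyadenylated globin transcript is a poor RIG-I ligand. Beta globin is also not a signaling adaptor like MAVS, whose overexpression alone drives the pathway. Even a doubling of basal activity would barely move a well-stimulated reading. Wells given the highest hemoglobin dose without stimulus would document this and should stay near baseline.

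The ratio could also move through its denominator or through competition for expression, since increasing amounts of an expressed construct can lower Renilla or cotransfected RIG-I. Empty vector balances DNA load and, with the same backbone, promoter load, while general changes in translation affect both luciferases and largely cancel. A small protein at these doses is unlikely to produce more than modest drift, and the raw Renilla counts and the poly(I·C) arm would help reveal it.

The firefly/Renilla ratio should therefore be well above the unstimulated empty-vector value of 1 with either stimulus and remain approximately flat from 0 to 0.8 µg, even as the Flag band strengthens. RIG-I plasmid and short poly(I·C) may give different levels of induction, but each series should stay near its own stimulated, zero-hemoglobin value.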